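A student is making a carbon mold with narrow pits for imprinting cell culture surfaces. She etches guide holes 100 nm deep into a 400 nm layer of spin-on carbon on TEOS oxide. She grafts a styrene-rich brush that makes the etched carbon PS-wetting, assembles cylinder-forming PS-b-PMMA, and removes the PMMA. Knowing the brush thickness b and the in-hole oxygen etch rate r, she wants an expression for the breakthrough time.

Most people would start with b/r, and here that is right. The polymer depth is b + p, where p is leftover copolymer, so t = (b + p)/r.

The term p reaches tens of nanometers when PS-wetting walls surround a PMMA-wetting floor, such as brushed TEOS can be, because PMMA coats that floor and stacks PS above it. Her guides end 300 nm above the oxide, making the floor PS-wetting carbon too. Thus p should be small, giving t ≈ b/r, plus normal overetch. Small p rests on simulation, so she should inspect the finished pits as usual.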